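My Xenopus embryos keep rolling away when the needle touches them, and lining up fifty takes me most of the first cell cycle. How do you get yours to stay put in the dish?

Use a dish with nylon mesh fixed to the bottom, so each embryo settles into its own pocket and needs no lining up. Openings of about 800 µm suit X. laevis, and 500 µm suit X. tropicalis. Tack it down with a little melted plastic or aquarium silicone, let it set, and rinse well.

1. Dejelly completely in 2% cysteine at pH 7.8 to 8.0, swirling gently for about three to five minutes, then rinse thoroughly. If the embryos don't pack tightly together, they still have jelly, which makes needles skid.
2. Pipette all fifty onto the mesh in 3 to 4% Ficoll in 0.3× MMR. Within minutes, this collapses the space under the vitelline membrane and limits spinning and leakage.
3. Draw off liquid until they are barely covered, and nudge strays with a hair loop.
4. Approach at about 45 degrees, aiming toward the embryo's centre, and steady it from behind with closed forceps. If it dimples deeply before the needle enters, change the needle.

Without mesh, cast grooves one embryo wide in 2% agarose, or press rows into nontoxic modelling clay, and inject toward the wall.

To buy time, calibrate the needle before fertilising and hold laevis at 16 to 18 °C, keeping tropicalis above about 22 °C. Move the embryos to 0.1× MMR before gastrulation.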